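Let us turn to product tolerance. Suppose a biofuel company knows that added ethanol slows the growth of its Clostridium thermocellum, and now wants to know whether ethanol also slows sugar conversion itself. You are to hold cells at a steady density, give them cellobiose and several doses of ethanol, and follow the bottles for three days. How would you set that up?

Many of you would take away the nitrogen. But then even your ethanol-free bottles would wind down after about a day with half their sugar untouched, and you would have two causes of slowing tangled together. One unproven explanation is that certain glycolytic enzymes depend on ammonium.

Give the cells their urea, then, and make sulfur scarce. Skip the sodium sulfate and use 0.01 g/L cysteine in place of 0.1. Remove oxygen carefully, and don't reach for sulfide, because that puts sulfur back. Let the cells double once and level off before you start counting.

Now, added ethanol makes these cells release more glucose. If you watch only cellobiose disappearing, you will credit them with sugar they never fermented. Take half a mole off the cellobiose consumed for every mole of glucose released, and build your yields and sugar-use rates on what remains. Compare doses within the same time window, because rates sink anyway, faster at 55 °C than at 45 to 50 °C.

Few strains have been tested this way, so first check how long yours stays active.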